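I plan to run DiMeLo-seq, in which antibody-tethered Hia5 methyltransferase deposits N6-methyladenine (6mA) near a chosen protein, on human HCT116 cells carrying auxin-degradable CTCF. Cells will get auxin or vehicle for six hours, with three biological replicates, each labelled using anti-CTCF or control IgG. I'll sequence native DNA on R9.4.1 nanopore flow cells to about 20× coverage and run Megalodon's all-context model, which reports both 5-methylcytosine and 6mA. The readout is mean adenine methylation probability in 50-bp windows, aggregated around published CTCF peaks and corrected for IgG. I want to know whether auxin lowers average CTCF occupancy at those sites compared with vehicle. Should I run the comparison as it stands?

A real loss of CTCF should shrink the IgG-corrected 6mA signal around known peaks in auxin-treated cells. The plan depends on whether anything else would plausibly do so while occupancy stayed the same.

One candidate is the base caller, since all-context calls on R9.4.1 are noisy and nearby 5-methylcytosine can disturb adenine probabilities. However, the model calls both marks, the same sequences are compared in both arms, and errors arising from endogenous methylation should also appear in the IgG samples. Six hours allows little change in CpG methylation, and any change would be shared with the auxin-treated IgG control.

Accessibility is a more serious candidate, because Hia5 favours exposed DNA and CTCF sites are flanked by open linkers. Each condition has its own IgG sample, though, which tracks untargeted labelling in that chromatin state. Subtraction may not remove every effect on the tethered enzyme, as nucleosomes moving into vacated sites could reduce its labelling further. But that movement would itself follow from CTCF loss, so it could alter the size of the drop without creating a false one. The question asks about direction and does not require an exact percentage of occupancy lost.

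Chance variation in labelling efficiency could lower one sample, but it is unlikely to track treatment across three biological replicates. Coverage of 20× would be thin for single sites, yet pooling thousands of peaks gives tens of thousands of read observations or more per window position. Published peaks also fix the sites independently of either arm, so selection cannot inflate the vehicle signal. Finally, incomplete degradation would reduce the difference rather than manufacture one.

None of these risks undermines a comparison of average occupancy, and a consistent fall in corrected signal would be good evidence that auxin lowers it. I recommend running the experiment as it stands.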